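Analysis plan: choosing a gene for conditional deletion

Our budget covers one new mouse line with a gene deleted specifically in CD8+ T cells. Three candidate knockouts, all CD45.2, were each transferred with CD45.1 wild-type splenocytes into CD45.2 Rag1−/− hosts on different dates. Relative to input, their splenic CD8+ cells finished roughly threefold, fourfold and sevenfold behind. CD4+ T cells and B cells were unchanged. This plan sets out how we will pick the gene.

Postpone the choice until each candidate has been retested beside a wild-type CD45.2 versus wild-type CD45.1 group. Congenic background alone can leave CD45.2 CD8+ cells two- to tenfold behind in these hosts without disturbing the other lineages. All three deficits fit that range, so ranking them could spend the budget on an irrelevant gene. The bias is variable and thinly documented, which rules out a fixed correction.

1. Use wild-type littermates as control donors in every run, with identical competitors, host strain, sex, dose and harvest day.
2. Score each lineage in each recipient as log2 of its final CD45.2/CD45.1 ratio divided by its injected ratio.
3. Subtract the control mean from each candidate's mean, which assumes multiplicative marker and gene effects. Obtain confidence intervals with experiment as a block.
4. Rank these differences, advancing only candidates whose CD8+ intervals lie below zero.
5. Commission the line once the leading candidate's deficit follows genotype in a marker swap.

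If no candidate separates from its controls, these transfers justify none of the three lines.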